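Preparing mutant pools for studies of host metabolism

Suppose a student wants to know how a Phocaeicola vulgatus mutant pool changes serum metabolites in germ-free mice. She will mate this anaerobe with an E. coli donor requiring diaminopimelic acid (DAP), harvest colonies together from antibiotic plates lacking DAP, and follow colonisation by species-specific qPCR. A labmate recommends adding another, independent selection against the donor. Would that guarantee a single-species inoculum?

An extra selection that the recipient tolerates may help, but its success has to be established for each preparation. Without one, Bilophila wadsworthia pools made with the donor MFDpir can yield mouse stool containing E. coli DNA, even after antibiotic selection without DAP. Donor cells that outlast the plates are the chief suspect. Whether a Phocaeicola pool does the same is a matter for testing, and qPCR directed at the recipient is blind to E. coli.

The test has three steps. First, spread the dosing suspension on agar with and without DAP, and incubate in air beside a donor control. Second, screen any colonies for a marker carried by the donor. Third, repeat both steps on stool from animals that received only the pool.

Negative results are reported with their detection limit. If E. coli is found, the exposure is reported as mixed, and important serum differences must be reproduced with a pure inoculum before they are assigned to Phocaeicola. The student should therefore try the extra selection, verify the pool before dosing, and schedule stool cultures as well.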